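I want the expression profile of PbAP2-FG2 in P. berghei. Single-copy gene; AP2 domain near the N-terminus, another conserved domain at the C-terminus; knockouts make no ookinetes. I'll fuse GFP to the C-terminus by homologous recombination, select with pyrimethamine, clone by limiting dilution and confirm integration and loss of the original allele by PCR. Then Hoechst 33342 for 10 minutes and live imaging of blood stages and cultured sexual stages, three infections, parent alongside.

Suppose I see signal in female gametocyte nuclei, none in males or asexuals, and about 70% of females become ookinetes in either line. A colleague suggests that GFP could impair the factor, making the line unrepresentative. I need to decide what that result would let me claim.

Let's take the colleague's idea and see what it predicts. GFP adds about 27 kDa beside a conserved C-terminal domain, so it could obstruct a partner interaction even with DNA binding intact. But the blood stages are haploid, the gene is single-copy, and our clone has lost the original allele. All of this factor's work must therefore be done by the fusion.

Now we put the numbers side by side. Without the factor we get no ookinetes, with the normal factor about 70% conversion, and with the fusion also about 70%. A seriously impaired protein should pull us towards zero. Conversion could saturate, letting a mildly weakened factor pass, but to change our profile that defect would have to alter which stage or sex contains the protein while leaving its required function intact. With the native promoter driving expression and the signal in the nucleus, that is unlikely. Nuclear concentration also argues against our merely watching cleaved GFP, which would spread through the cell.

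Could timing hide some expression? GFP takes roughly tens of minutes to an hour to mature, against about a day for the asexual cycle and slightly longer for gametocyte development. We might see onset a little late, or miss a scarce or very short-lived pool, but we would not lose sustained expression comparable to that in females. The parent imaged alongside sets our autofluorescence floor.

We can claim that, among the blood stages, PbAP2-FG2 is detected specifically in female gametocytes and localises to their nuclei, and that the tagged protein supports normal ookinete formation. That conversion result answers the colleague's objection for this purpose, so we do not need another tag. We should describe males and asexuals as having no detectable signal, and stop short of claiming that every target gene is regulated identically.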